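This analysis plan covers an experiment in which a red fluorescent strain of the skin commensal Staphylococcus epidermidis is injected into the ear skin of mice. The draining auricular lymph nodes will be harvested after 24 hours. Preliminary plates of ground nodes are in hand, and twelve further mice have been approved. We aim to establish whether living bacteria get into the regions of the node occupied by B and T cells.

Bacteria on the capsule or in attached lymphatics can yield hundreds to a thousand colonies, so plating alone cannot demonstrate entry. Six mice will therefore supply cultures, and six will supply untrimmed nodes, sectioned at several depths and stained for B220, CD3 and nuclei. Across complete sections imaged at 40×, we will count every intact bacterium in surrounding tissue, capsule or subcapsular sinus, B-cell zones and T-cell zones, reporting each mouse's fraction within those zones. We will claim live delivery at 24 hours only if cultures grow and those zones contain bacteria.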